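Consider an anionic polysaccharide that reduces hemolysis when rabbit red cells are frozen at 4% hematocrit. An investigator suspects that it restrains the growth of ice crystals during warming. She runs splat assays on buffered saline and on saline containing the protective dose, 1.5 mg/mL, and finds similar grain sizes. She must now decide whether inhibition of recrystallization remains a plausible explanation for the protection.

Repeat the assay with the cells present, comparing additive plus cells against cells in buffer. An additive that is inactive in saline may inhibit recrystallization in a suspension, and the cells-only sample accounts for any obstruction by the cells themselves. Run the cell-free pair alongside.

Use washed cells at matched hematocrits, here 2%, 4% and 8%. Let 6 μL fall about 1.5 m onto a −78 °C slide and anneal for 20 minutes at −8 °C. Under polarized light, average the ten largest crystals per field to obtain G, with at least three independent replicates.

Inhibition is cell-dependent when G(additive + cells)/G(cells) lies clearly below both one and G(additive)/G(buffer). Confirm this by following all four groups in a sucrose sandwich assay.

The result at 4% matters most, because that is the density frozen. Inhibition there may contribute to protection, although it does not establish cause, while inactivity there weighs strongly against the mechanism. Support for cell-dependent inhibition is still slight, so each pairing of additive and cell must be checked.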